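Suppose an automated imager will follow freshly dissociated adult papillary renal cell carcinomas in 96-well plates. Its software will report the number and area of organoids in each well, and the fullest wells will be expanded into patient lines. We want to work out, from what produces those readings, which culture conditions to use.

Each count equals tumour organoids plus normal kidney organoids, so maximising it can reward the wrong population. The tumour term nearly always depends on EGF, but persists without R-spondin1 or A83-01. Normal organoids, grown separately, do worse when either is removed. That pair therefore adds cost and risks enlarging the unwanted term. It follows that wells should receive EGF and neither of the other two from seeding. Because counts cannot establish identity, measure a parent tumour mutation after two or three passages. Expand wells that retain it, and try purer tissue where it fades.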